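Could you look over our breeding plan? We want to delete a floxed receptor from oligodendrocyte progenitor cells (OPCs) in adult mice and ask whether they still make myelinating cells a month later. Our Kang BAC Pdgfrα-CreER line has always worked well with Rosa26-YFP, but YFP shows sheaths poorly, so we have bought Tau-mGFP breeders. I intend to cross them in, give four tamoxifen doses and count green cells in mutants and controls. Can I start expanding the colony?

A quick count from that cross could credit OPCs with fluorescence unrelated to their fate. Despite its specificity with Rosa26-YFP, Kang with Tau-mGFP can spread GFP across the CNS at both 7 and 30 days, hiding individual cells. Dropping to one tamoxifen dose is unlikely to help. The evidence is limited and the cause unknown, but I would change the plan.

1. Cross Tau-mGFP to the separate Rivers Pdgfrα-CreERT2 line, verifying its provenance.
2. Before expanding, stain for GFP and PDGFRα at days 7 and 30, including vehicle-treated and Cre-negative animals. Require distinguishable lineage cells.
3. Expect a subset of OPCs to be green alongside their progeny. Check that this fraction matches between genotypes before comparing fates.
4. Measure receptor loss independently of GFP. Rivers recombines only about half of OPCs, which can dilute an effect.
5. Confirm the phenotype in Kang mice without Tau-mGFP. Supply 0.2 mg/mL EdU in drinking water from day 7 for about 24 days, verify that nearly all OPCs incorporate it, and compare densities of EdU-positive, CC1-positive cells.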